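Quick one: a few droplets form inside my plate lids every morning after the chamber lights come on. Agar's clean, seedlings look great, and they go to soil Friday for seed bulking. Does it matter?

No, that's ordinary condensation. The lights warm the agar slightly more than the lid, so water collects on the cooler plastic. With clean plates and healthy seedlings, you can leave everything as it is until Friday.

For the transfer:

1. Keep each lid level as you lift it away, then shake it off so it doesn't drip on the seedlings.
2. Lift the seedlings from under the cotyledons without squeezing the stem, and settle the roots into moist soil.
3. Cover them with a clear dome for three or four days, then vent it gradually, since they are used to very humid air.

As you're bulking seed, space any different lines apart and sleeve or bag the plants before the siliques ripen to keep the stocks clean.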